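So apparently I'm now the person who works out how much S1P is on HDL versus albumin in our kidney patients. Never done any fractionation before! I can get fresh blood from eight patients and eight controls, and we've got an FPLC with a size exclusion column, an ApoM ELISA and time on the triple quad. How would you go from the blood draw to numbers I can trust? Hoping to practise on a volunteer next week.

I'd run fresh plasma over the column, measure S1P across the fractions by LC-MS/MS, and check that it adds up to what you injected.

Collect fasting EDTA blood and spin within 15 to 30 minutes at 1,500 g for 10 minutes, then respin the plasma at 2,500 g for 15 minutes, since blood cells release S1P. Keep some unfractionated, and run the rest within a day, held at 4 °C. Otherwise, freeze every sample once at minus 80 °C. Draw dialysis patients before their session and heparin.

Check that your column is suitable: Superdex 200 separates HDL from albumin well, while Superose 6 is better if you also want LDL and VLDL resolved. For a 10/300 column, inject 100 to 200 µL in PBS at about 0.4 mL/min and collect 0.3 mL fractions in polypropylene. Locate HDL by cholesterol and ApoM, and assay albumin specifically, because the peaks overlap.

Add S1P-d7 in methanol to 50 to 100 µL of each fraction, using about nine volumes, then spin, dry and redissolve in a small volume. Monitor 380 to 264 for S1P and 387 to 271 for the standard in positive mode. Calibrate in fatty-acid-free BSA, checking its blank, and watch for carryover.

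Next week, run your volunteer three times and assay every fraction to fix your pooling windows. Aim for 80 to 120% recovery and replicate CVs under 15%. Expect roughly 50 to 65% on HDL and 30 to 40% on albumin. Poor recovery usually means adsorption or fractions below your quantification limit.

For the study, alternate patients and controls, and report both percentages and concentrations per litre of plasma, alongside ApoM and albumin, since kidney disease can lower either. Check each patient's profile before pooling, as HDL size can shift. If the peaks won't separate, use ultracentrifugation at 1.21 g/mL after removing apoB lipoproteins, accepting that the salt can strip some HDL proteins.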